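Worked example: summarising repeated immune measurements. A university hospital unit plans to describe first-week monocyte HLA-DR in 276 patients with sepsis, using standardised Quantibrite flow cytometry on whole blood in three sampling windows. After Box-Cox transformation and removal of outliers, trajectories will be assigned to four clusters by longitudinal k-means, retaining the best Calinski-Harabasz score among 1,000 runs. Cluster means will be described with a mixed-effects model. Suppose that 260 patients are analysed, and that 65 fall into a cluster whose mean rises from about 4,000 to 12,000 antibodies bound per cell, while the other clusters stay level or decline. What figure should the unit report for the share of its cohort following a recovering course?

The unit should report 25%, or 65 of the 260 patients analysed, and state that 16 of the original 276 were excluded. A rough 95% binomial confidence interval is 20–31%. The denominator is 260 because the excluded patients were never assigned a trajectory and cannot be assumed not to have recovered.

K-means will produce four clusters whether or not four natural types exist, so could the rising group be an accident of partitioning? A rise from 4,000 to 12,000 antibodies per cell is threefold, far beyond the imprecision of standardised Quantibrite measurement, and it is the average of 65 people. The other clusters are level or falling, so the contrast is one of direction as well as size. A different partition might move some borderline patients, but it would not erase that pattern. The unit is also describing its own cohort, which requires no claim that exactly four types recur elsewhere.

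About one in four analysed patients thus followed a recovering HLA-DR course during the first week.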